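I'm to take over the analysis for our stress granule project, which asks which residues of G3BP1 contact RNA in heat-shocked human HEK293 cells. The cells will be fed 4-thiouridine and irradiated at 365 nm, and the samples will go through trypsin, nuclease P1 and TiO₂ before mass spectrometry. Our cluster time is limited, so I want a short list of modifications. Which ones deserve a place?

The monophosphate adduct, +306.0253 Da, goes in because P1 leaves 5′-monophosphates. Stopping there would be premature, though. In 4-thiouracil-labelled yeast crosslinked at 350 nm, with two long P1 digestions and TiO₂, it is outnumbered by +385.9916 Da, whose additional phosphate belongs mainly to the nucleotide. Whether human cells under our conditions behave that way is an open question, so I need to look before economising.

I'll process the same files twice, once with the monophosphate and once with both masses. Each search gets two missed trypsin cleavages and a 1% false discovery rate. Then I'll read the newly matched spectra for good fragment coverage.

G3BP1 is a phosphoprotein, and TiO₂ collects phosphopeptides too. Where the extra phosphate localises to a serine, threonine or tyrosine away from the crosslink, I'll record a crosslinked phosphopeptide. Where its position is unclear, I'll request paired lambda phosphatase and mock samples before interpreting it.

Convincing new matches earn +385.9916 Da a place on even my shortest list. Without any, it comes off for these files.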